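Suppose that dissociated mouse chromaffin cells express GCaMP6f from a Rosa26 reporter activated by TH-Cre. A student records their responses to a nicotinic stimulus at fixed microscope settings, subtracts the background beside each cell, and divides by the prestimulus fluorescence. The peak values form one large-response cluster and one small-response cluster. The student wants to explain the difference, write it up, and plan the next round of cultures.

Question 1. What should be examined first, and why?

Plot peak F/F0 against background-subtracted resting fluorescence to see whether the small responders are barely fluorescent. Rosa26 does not guarantee even labeling with TH-Cre, and very dim cells can give ratios around sevenfold lower despite normal kinetics. A plausible reason is that autofluorescence stays in the denominator. The observed ratio is 1 + (R − 1) × G/(G + A), where R is the true fold change, G is resting indicator fluorescence and A is autofluorescence. Expression drops out only when G is much larger than A.

Question 2. How can weak expression be distinguished from different physiology?

Measure time to peak, half-width, noise and bleaching in both clusters. Normal timing in faint, noisy, bleaching cells favors weak expression. A small ratio in a bright cell favors raised resting calcium. If baselines match or timing differs, test physiological causes. Then stain for GFP and tyrosine hydroxylase, and image reporter-negative cells to estimate A, remembering that A also distorts F0/Fmax obtained with ionomycin. These checks matter because the link with dimness rests on few cells and the autofluorescence account has not been tested.

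Question 3. If the checks favor weak expression, what should the student report and change?

Sort the cells by resting brightness and give each group its own count, amplitude and kinetics. Label the groups as having high or low basal GCaMP fluorescence, consistent with differing expression. A pooled amplitude would partly measure labeling, and the lower ratio is no evidence of reduced calcium entry. For future cultures, assess labeling across several mice before choosing a driver, since TH-Cre may mark only a small minority of chromaffin cells. Sox10-Cre is a candidate for more complete and even coverage, although it also labels glia, which must be distinguished in tissue.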